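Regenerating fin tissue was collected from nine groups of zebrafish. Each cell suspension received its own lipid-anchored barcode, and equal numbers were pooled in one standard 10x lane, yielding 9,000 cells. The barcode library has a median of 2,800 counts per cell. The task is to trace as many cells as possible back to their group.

A quick pass through HTODemux or GMM-Demux could discard many good cells as doublets, because both can lose accuracy beyond an optimal depth.

Consider where the counts originate. A droplet contains its cell's tag plus stray molecules of the others, and sequencing samples both. These callers judge each tag separately and declare a doublet whenever two are positive.

A singlet has K − 1 wrong tags. If each independently passes with probability f, all stay negative with probability (1 − f)^(K − 1). The miscalled share is therefore 1 − (1 − f)^(K − 1). For nine tags, that is 8% at f = 0.01 and 22% at f = 0.03. Depth may raise f by making contamination resemble signal, although this explanation is untested and evidence for the effect is narrow.

Real doublets form during loading, so reads cannot change their number. At 0.8% per 1,000 recovered cells, D is 7.2%. Two random cells share a tag with probability Σp², where p is each group's share. The visible fraction is thus D × (1 − Σp²), here 6.4%.

That fixed expectation gives the procedure.

1. Order no more reads yet. About 100 counts per cell usually suffice unless tags are noisy.
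2. Assign cells with CellBouncer's demux_tags or deMULTIplex2, which tolerate depth better.
3. Subsample reads to 0.1%, 1%, 10% and 50%, three times each. Run your chosen caller and HTODemux on identical barcodes at these levels and full depth. A climb beyond 6.4% suggests overcalling.
4. If the groups are genetically distinguishable, score precision and recall against a consensus of genotype demultiplexers, looking for supposed doublets with one genotype.
5. Check for missing doublets and surplus unassigned cells. Both hashSolo and relaxed hashedDrops can accept doublets as singlets, while default hashedDrops can leave good cells unassigned.
6. If HTODemux must stay, thin the counts or tighten its threshold, then revalidate.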